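Midway between the two ribosomal subunits on a sucrose gradient, near 40S, lie unfinished large subunits. Bacteria given vancomycin for hours in the cold can produce a particle there too, possibly by lysing, and so appear defective in assembly.

Similarly, a high gel band from yeast medium can look like a complete protein while being a clipped fragment slowed by sugars. In both cases, position is asked to establish identity and cannot.

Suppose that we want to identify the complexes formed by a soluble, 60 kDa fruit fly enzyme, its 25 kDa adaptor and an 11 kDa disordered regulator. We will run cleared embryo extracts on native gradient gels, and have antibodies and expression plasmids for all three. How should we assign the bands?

Two matches suggest what could go wrong.

- The 40S impostor corresponds to a regulator oligomer that lands near 96 kDa, falsely completing the trio.
- The slowed fragment corresponds to a real trio running too high to be recognised, here perhaps through shape.

Human SDHAF4 can produce both effects, though results differ between labs. For the fly proteins, each is a possibility to check.

Purify all three and run each alone, serially diluted, on native and SDS gels. A ladder seen only under native conditions suggests self-oligomers. Reconstitute the candidate complexes, confirm their contents and run them cold beside the extract, since disorder has no standard correction factor. Blot whole lanes for every protein, and assign a complex only where its standard and co-immunoprecipitation agree.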